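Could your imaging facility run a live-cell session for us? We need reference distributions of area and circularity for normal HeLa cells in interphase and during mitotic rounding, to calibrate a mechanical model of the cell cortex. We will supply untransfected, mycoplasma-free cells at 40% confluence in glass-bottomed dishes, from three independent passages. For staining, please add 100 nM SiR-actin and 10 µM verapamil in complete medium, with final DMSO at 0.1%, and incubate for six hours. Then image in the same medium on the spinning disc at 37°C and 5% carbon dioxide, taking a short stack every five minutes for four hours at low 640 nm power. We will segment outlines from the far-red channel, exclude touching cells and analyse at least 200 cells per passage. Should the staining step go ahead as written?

Your imaging conditions should be gentle on the cells. Low-power 640 nm light every five minutes carries little risk of damage, temperature and carbon dioxide are controlled, and HeLa cells generally tolerate 0.1% DMSO. Sparse cultures and the exclusion of touching cells should give usable outlines, while three passages will show how reproducible they are.

The stain needs more thought, because you are measuring shapes set by the actin cortex. SiR-actin binds filaments through a derivative of jasplakinolide, which stabilises actin and slows its turnover. A concentration of 100 nM is often tolerated, but the relevant dose is the one inside the cell. Verapamil is there to inhibit efflux and raise that dose, so the low concentration in the medium is less reassuring than it looks. Verapamil also blocks calcium channels and could affect contractility, although I am less sure that this matters in HeLa cells. By your last frame, they will have spent ten hours in both compounds.

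What would that do to your distributions? Spreading, edge retraction and mitotic rounding all depend on actin remodelling. Slower turnover could shift interphase area and delay or alter rounding, even in cells that look healthy and go on to divide. I cannot predict the size of the shift, and it may be modest. However, every cell would receive the same treatment, so 600 cells could give you a precise, reproducible bias with nothing in the data to reveal it. Your model would then absorb the drug effects into parameters meant to describe a normal cortex.

You need only the cell boundary for area and circularity, so there is little to gain from accepting that risk. I would not run the staining as written. I would omit both compounds and label briefly with a low concentration of a far-red plasma membrane dye, keeping your imaging schedule. Since membrane dyes can be internalised or disturb cells too, we should first confirm that outlines last four hours and that rounding times match those of unstained cells in transmitted light.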